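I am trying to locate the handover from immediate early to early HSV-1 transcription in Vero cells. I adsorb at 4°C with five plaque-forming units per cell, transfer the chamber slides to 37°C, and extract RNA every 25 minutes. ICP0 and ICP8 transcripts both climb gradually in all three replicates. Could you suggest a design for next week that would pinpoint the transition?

Most people would add time points and an acid wash to stop late entry. However, closer harvests just sample the same mixture of stages more often. Much of the variation seems to arise after nuclear delivery, so an acid wash, though untested for this purpose, probably acts too early.

Make 39°C your main change. Adsorb for an hour at 4°C, rocking each quarter hour, and wash once in cold PBS. Give each chamber one volume of ice-cold medium and then immediately four volumes at 42°C. Count from that moment and keep the slides at 39°C, without letting later samples cool during harvests. Expect a narrower onset centered at about the same time.

Also go up to about 20 plaque-forming units per cell. Five infects almost everything, but 20 roughly halves the wait from first to median onset. You can omit serum starvation.

Collect matching heated mocks and retain a 37°C comparison. Check native transcript onset in individual cells, for example by RNA FISH, because the supporting evidence comes chiefly from a reporter that responds to heat.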